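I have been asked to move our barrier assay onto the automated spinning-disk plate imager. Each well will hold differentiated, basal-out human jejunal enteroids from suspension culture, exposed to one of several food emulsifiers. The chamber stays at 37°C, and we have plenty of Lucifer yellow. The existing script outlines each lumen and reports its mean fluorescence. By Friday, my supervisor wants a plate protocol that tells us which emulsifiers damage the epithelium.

My first thought was to flag bright wells, but that assumes the dye enters only between cells. Here the apical surface faces a closed cavity, and efflux pumps, probably BCRP, can fill it within about half an hour. Sound junctions keep that dye inside. I could end up flagging my healthiest wells, so I need to measure how well loaded lumens hold their signal.

1. I will confirm orientation by staining a spare well for ZO-1. Small, round, thin-walled enteroids get their own tally, since their barrier may be immature.
2. I will preload with 100 µM Lucifer yellow at 37°C, trying 30 minutes first and adjusting to the plateau in a pilot plate.
3. The imager will revisit about 40 enteroids per condition over 90 minutes in calcium-containing medium. The script needs to calculate R, lumen intensity divided by adjacent bath intensity, and then R(t)/R(0), with zero at the end of loading.
4. I will dispense EDTA in excess of the calcium and magnesium, then reimage after 30 minutes. Loaded lumens should dim sharply, with R approaching one.
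5. An enteroid passes if it loads, holds and releases the dye. My retention cutoff will sit between the untreated and EDTA-treated populations. Anything that never loads stays unresolved, because weak pumping and leakage both fit.

Ongoing transport could hide a modest leak, so I will wash the dye out of duplicate wells and track background-subtracted luminal intensity against its starting value. Emulsifiers might also affect the pump itself, which makes parallel wells loaded with the BCRP inhibitor Ko143 worthwhile.

The support for this behavior is thin, BCRP's role is inferred, and other labs report mixed results. My pilot must therefore show accumulation and release in our line. If healthy lumens stay dark and fill only after EDTA, I can score exclusion instead.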